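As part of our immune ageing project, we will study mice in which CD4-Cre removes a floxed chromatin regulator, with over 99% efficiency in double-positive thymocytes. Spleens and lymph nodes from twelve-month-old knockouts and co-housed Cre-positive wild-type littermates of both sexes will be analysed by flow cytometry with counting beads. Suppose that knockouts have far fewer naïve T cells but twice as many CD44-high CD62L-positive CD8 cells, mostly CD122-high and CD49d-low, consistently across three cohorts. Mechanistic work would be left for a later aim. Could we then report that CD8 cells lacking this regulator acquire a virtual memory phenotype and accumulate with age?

I can accept the increase itself. Counting beads rule out a merely proportional rise caused by losing naïve cells, Cre-positive co-housed littermates cover Cre toxicity and environment, and three cohorts make chance unlikely. High CD122 with low CD49d also fits virtual memory better than conventional antigen-driven memory.

The claim also says that these cells lack the regulator, though, and my deletion figure comes from thymocytes. Could fewer than 1% of escapees matter after a year? A young thymus exports around a million T cells daily, perhaps a fifth of them CD8. At 0.5% escape, that gives 1,000 undeleted CD8 cells a day, or on the order of 100,000 over a year, allowing for involution. If the enlarged population contains a few million cells, about five net doublings would supply all of it. Even tenfold less escape would require only three or four more, which is easily achievable in twelve months.

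The conditions could favour exactly that expansion. The shortage of naïve cells suggests that deletion may impair production or survival, leaving more IL-7 and IL-15 for any intact cells. Proliferation in such a host itself produces CD44-high, CD122-high, CD49d-low cells. Deleted naïve cells converting to virtual memory and escapees filling vacant space would therefore give me the same plots, reproducibly in every cohort, while implying nearly opposite roles for the regulator. I cannot defer that distinction as mechanism, because it determines which cells I am describing.

A single age also cannot show accumulation, since the twofold difference might already exist at two months.

There is a substantial risk that the proposed sentence attributes the behaviour of undeleted cells to the knockout. For now I would report only that twelve-month-old knockout mice have fewer naïve T cells and more virtual memory phenotype CD8 cells. The stronger claim needs quantitative measurement of deletion in that subset sorted from old mice, and a young adult comparison.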